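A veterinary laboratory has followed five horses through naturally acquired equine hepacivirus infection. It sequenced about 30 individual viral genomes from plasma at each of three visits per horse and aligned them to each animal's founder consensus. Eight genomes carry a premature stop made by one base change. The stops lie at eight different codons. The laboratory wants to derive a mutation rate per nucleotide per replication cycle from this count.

Let μ be the probability that a nucleotide is miscopied in one cycle. If its three replacements are equally likely, each has probability μ/3. Add up the possible stop-creating substitutions across all scored genomes, identical genomes included, and call the sum T. If stops prevent further replication, each is new, and their expected number is Tμ/3. Equating this to the observed number N gives μ = 3N/T.

Genomes and mutation events cease to correspond when a defective genome persists and its copies are sampled repeatedly. That shows up as the same stop in several genomes from one animal, often across visits, and those copies would ordinarily count once.

Here all eight stops occupy different codons, so no mutation has been counted twice. The ordinary count stands. Provided the routine screen shows no APOBEC3-type editing at tryptophan codons, which would require a separate rate, μ = 24/T. Exact 95% Poisson limits for eight events are about 3.5 and 15.8, giving roughly 10/T to 47/T.

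As usual, the estimate may run high, because a lone stop can be inherited or introduced during reverse transcription.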